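Fewer visible organoids can be hastily read as fewer progenitor cells. But some mammary progenitors make clones too small to see, and replating apparently empty wells reveals them. A difference in clone size has been mistaken for a difference in number.

Similarly, counting inhibitory synapses only when they show the scaffold protein gephyrin omits genuine ones, especially small terminals and those on cell bodies. In both methods, the qualifying feature is one that a particular group of true positives tends to lack.

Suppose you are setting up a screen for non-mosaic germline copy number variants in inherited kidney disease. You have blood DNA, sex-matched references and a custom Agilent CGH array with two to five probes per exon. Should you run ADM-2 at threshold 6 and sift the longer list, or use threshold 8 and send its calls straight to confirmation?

The second option lets one size-dependent number reject candidates for good, so its omissions will be systematic. A high score corresponds to visibility or gephyrin, and single-exon variants to the overlooked clones and terminals. Scores grow with the square root of probe count, leaving many short variants just above 6 and some long, shallow artifacts above 8. The higher threshold can forfeit half the true calls for little added precision, making carriers appear normal.

Take the first option. Unlike replating or restaining, the sifting uses data you already have.

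1. Run at threshold 6, with centralization and GC correction on and Fuzzy Zero off.
2. Keep intervals with at least two probes and an absolute mean log2 ratio above 0.3.
3. Require a third of the probes, and two in three-probe calls, to reach +0.5 for gains or −0.8 for losses.
4. Have two people inspect each profile, including uncalled targets.
5. Confirm reportable variants by qPCR.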